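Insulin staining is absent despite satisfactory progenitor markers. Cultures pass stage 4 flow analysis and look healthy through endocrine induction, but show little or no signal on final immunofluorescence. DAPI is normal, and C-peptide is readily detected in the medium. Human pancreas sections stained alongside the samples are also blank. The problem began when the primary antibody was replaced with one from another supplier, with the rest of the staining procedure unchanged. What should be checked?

The new primary antibody, or its compatibility with your existing procedure, is almost certainly responsible. Blank human pancreas shows that the stain has failed, while C-peptide in the medium indicates that the cultures are making insulin. The differentiation needs no change.

Check the following, in order:

- Confirm that the secondary matches the new host species and isotype. Many established insulin antibodies are raised in guinea pig, whereas replacements are often mouse or rabbit, so an unchanged secondary may detect nothing. A matching secondary would fix this outright.

- Check the datasheet for human reactivity and validation in fixed samples. An antibody sold for ELISA or western blotting may not work in immunofluorescence and is best replaced.

- Revisit the dilution, since the old one may not transfer. Try the recommended concentration and about fourfold either side, overnight at 4°C. Ready-to-use products should be applied undiluted.

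- Compare fixation and retrieval requirements. For paraffin sections, test citrate at pH 6 and Tris-EDTA at pH 9. For cultures, 4% paraformaldehyde for 15 to 20 minutes followed by 0.1 to 0.3% Triton X-100 is a sensible starting point.

- Review shipping, storage and reconstitution, as the vial itself may be inactive.

If the datasheet does not reveal a mismatch, run one test on adjacent pancreas sections. Include the new antibody at three dilutions, a no-primary control, and the old antibody or a proven C-peptide antibody, each with its correct secondary. Also test the new antibody's secondary against a working primary from the same host. A glucagon co-stain confirms that the sections contain islets.

If those controls work and the new antibody stays blank, request a replacement or refund and return to the original, or use C-peptide staining. That is often the better readout anyway, because cells can take up insulin from the medium.

Keep the remaining fixed cultures in PBS at 4°C until the control works. The blank samples can usually be restained, and may need only the correct secondary.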